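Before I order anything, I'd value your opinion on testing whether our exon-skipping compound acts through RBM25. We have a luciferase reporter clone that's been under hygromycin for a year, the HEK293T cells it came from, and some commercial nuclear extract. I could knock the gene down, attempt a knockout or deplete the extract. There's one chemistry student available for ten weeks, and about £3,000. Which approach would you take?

I'd use siRNA knockdown in the parental HEK293T cells and measure endogenous exon skipping by RT-PCR. RBM25 is broadly essential, so knockout could spend ten weeks yielding only partial or adapted clones. Extract depletion needs a working splicing assay and add-back protein, which would stretch your budget.

Order two independent siRNAs, a non-targeting control, transfection reagent, an RBM25 antibody and RT-PCR supplies, allowing roughly £1,800. Reverse transfect at 10 to 20 nM, add a compound dilution series plus vehicle at 48 hours, and harvest 24 hours later. Aim for at least 80% protein loss. Allow three weeks for setup, three for replicates and four for an siRNA-resistant rescue, ordering that construct early.

Use the reporter as a secondary readout, after comparing its RBM25 level and compound response with the parental cells, since a year under selection can change a clone. If the exon exists only in the reporter, transfect that plasmid into the parental cells.

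Look for a change in potency or maximal response that rescue reverses. If knockdown alone causes nearly complete skipping, reduce the siRNA so the compound has room to act. Knocking down an unrelated splicing factor helps establish specificity. A positive result would show dependence on RBM25, while direct binding would need a separate assay.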